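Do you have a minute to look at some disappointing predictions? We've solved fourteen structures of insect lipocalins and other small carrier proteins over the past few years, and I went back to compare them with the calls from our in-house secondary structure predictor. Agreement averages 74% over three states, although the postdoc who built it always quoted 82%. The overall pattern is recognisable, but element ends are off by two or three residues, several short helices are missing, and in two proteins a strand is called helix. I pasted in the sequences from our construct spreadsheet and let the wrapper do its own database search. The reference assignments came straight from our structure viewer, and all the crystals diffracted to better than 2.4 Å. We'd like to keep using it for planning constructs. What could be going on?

My best bet is mismatched definitions, since viewers often assign element ends and short helices differently from DSSP, the usual training standard. Run DSSP and rescore using the postdoc's three-state conversion, checking whether 3-10 helices count as helix or coil.

Next, your construct sequences may contain tags, fusion partners or signal peptides that distort the search. Resubmit the mature native sequences and score only aligned, resolved residues. Inspect the hit lists too, especially for the two strand errors, because insect lipocalins are very divergent. If hits are sparse, search a current UniRef90.

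Some gap may remain, since fourteen proteins, many related, can easily fall several points below a benchmark average. For construct planning, cross-check with AlphaFold, leave about five residues beyond predicted elements and keep both partners of every disulfide.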